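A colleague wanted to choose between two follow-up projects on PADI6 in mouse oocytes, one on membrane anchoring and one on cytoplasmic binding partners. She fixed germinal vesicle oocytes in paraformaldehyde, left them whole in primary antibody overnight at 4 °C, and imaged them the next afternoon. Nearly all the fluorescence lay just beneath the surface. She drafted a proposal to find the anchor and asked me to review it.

Taken at face value, these images would launch a search for an anchor that may not exist. In paraformaldehyde-fixed oocytes, long incubations can give lattice proteins such as PADI6 a false cortical ring. Elapsed time is the main factor, so extra detergent will not help, and even a night in plain buffer before staining produces it.

I recommend repeating the experiment within one day. Fix fresh oocytes in 4% paraformaldehyde for 30 minutes, wash, permeabilize in 0.5% Triton X-100 for 30 minutes, and wash in blocking buffer. Give the primary and secondary antibodies one hour each at room temperature, washing after both. On unsaturated equatorial images, divide mean cortical by mean interior intensity, omitting the nucleus. The value should be near one.

Laboratories differ on this effect, so also hold some fixed oocytes overnight before the same short stain. A higher ratio in those cells indicates an artifact. The anchoring project deserves priority only if enrichment survives prompt staining and also appears in sections.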